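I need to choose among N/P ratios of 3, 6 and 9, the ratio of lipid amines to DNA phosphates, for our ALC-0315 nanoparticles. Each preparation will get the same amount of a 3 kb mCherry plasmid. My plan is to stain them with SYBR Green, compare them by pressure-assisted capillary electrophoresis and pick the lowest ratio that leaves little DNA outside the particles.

All three could look fully loaded at normal polarity, where the particle peak conceals free plasmid. I'll use a dynamic neutral coating against electroosmotic flow and run at −10 kV with 0.6 psi, which sends free DNA out first. Only one plasmid's unquantified traces back either behaviour, so each formulation must show the expected peak growth with two known spikes. Intact formulations differ in brightness, so I can't rank area shares. If the spikes pass, I'll try ranking free/total DNA from intact and fully disrupted aliquots against matrix-matched standards. Otherwise, I'll choose using another assay.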